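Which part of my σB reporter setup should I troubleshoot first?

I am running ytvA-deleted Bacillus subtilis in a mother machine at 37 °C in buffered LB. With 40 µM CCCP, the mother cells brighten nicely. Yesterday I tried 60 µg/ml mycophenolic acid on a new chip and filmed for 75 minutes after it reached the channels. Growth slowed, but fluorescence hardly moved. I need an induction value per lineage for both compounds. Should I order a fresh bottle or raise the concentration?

Keep the same bottle and dose, and film for at least ten hours at ten-minute intervals. A nearly flat trace at 75 minutes is what you should expect from mycophenolic acid. Its half-maximal time is around 190 minutes, compared with around 20 for CCCP. The likely explanation is that CCCP stops ATP production directly, while mycophenolic acid acts by draining guanine nucleotides.

From the long movie, plot (mean signal − baseline)/(maximum − baseline), counting time from the drug's arrival. Find the stretch where it remains above about 0.9 and the trace is level. Average four to six frames there for each lineage and subtract that lineage's pre-drug signal. Six to eight hours is a reasonable guess for this window, but it is extrapolated from one setup, so let your own curve decide.

Go on scoring CCCP at its early peak, since that response fades while the mycophenolic acid response persists. DMSO and ΔrsbP lanes will show whether the late rise is a specific response to the drug through the energy stress pathway.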